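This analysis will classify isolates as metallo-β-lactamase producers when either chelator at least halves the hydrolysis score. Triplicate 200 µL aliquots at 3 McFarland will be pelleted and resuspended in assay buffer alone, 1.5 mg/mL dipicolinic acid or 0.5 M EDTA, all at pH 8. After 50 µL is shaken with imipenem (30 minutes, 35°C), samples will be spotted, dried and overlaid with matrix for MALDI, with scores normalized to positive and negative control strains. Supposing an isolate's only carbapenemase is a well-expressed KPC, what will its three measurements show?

Your score depends on detecting imipenem-related ions from a dried spot, so it responds to crystallization and ionization as well as hydrolysis. KPC uses a catalytic serine and needs no zinc, so any apparent chelator effect would have another cause.

Could the additives themselves disturb the measurement? Dipicolinic acid at 1.5 mg/mL is about 9 mM and leaves only 1.5 µg per microlitre spotted, which is probably tolerable. EDTA at 0.5 M is stock strength. As the usual sodium salt at pH 8, it brings roughly 1.5 M sodium and leaves about 180 µg of solid per microlitre, against roughly 10 µg of matrix. That crust should severely disrupt crystallization and suppress the peaks, whether or not imipenem was hydrolysed. The salt may also slow the enzyme, and normalization to control strains cannot restore missing peaks.

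Expect strong hydrolysis in buffer, similar hydrolysis with dipicolinic acid, and a failed or uninterpretable EDTA spectrum. If software scores that noise, it could falsely classify the isolate as a metallo-β-lactamase producer under your either-chelator rule. Drop EDTA or titrate it in the low millimolar range against known KPC and metalloenzyme strains, and require clear imipenem peaks in cell-free controls containing each chelator.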